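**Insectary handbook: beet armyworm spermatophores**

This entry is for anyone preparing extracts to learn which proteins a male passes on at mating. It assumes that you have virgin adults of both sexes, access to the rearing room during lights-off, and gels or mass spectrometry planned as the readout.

Dissecting mated females yields spermatophores that may carry female proteins even after rinsing. Collect from the male instead.

1. Allow five minutes of coupling, so that production starts.
2. Remove the female gently, to avoid injuring him.
3. Leave him in a clean pot, because he will complete the spermatophore without her.
4. Collect it once fully formed, snap-freeze it, and extract with protease inhibitors, because his own enzymes appear to cleave protein too.
5. Compare with natural spermatophores and both sexes' virgin tracts, because purity remains unmeasured.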